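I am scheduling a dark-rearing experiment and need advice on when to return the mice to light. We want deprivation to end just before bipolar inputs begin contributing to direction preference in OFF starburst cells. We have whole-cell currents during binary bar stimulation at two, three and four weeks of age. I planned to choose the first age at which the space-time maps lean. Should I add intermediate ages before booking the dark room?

Each of your maps is formed by many overlapping terminals responding together. A lean reveals a kinetic gradient, while the terminals' separate shapes are lost in the sum, however good the clamp. Differences in size, orientation or surround could supply nearly as much selectivity before any lean appears, so your date could be too late. Base the schedule on maps of individual terminals at your existing ages.

First, establish each dendrite's preferred direction and image its glutamate input. Draw small regions, since merging terminals exaggerates width.

Second, show independent black or white bars, about 20 µm across, perpendicular to that direction. Pilot an update interval of 20–200 ms at each age and continue until split halves agree. Rotate the bars to detect elongation.

Third, build onset-triggered averages for every bar position in 20 ms bins. Read kinetics at the center, half-maximum width at the response peak, and surround strength, reach and timing on the flanks.

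Fourth, regress these against position along the preferred axis at each age, allowing for shared cells and animals.

Fifth, present full-field flashes and moving bars, checking that terminals are themselves untuned. Toward the exit of preferred motion, look for faster kinetics, larger fields, or long axes swinging from perpendicular to parallel. Enlargement lengthens motion responses while leaving flash kinetics matched. Surrounds can change in either direction.

Sixth, predict withheld motion responses at several speeds from the summed fits. Calculate ΣR(θ)cos(θ)/ΣR(θ), with R the peak response at angle θ from preferred, and recalculate after making each property uniform.

End deprivation before the earliest age at which any of these differences reliably contributes. Support for the spatial mechanisms is computational, so confirm that your gradients repeat across animals before booking. This will not date any inhibitory contribution.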